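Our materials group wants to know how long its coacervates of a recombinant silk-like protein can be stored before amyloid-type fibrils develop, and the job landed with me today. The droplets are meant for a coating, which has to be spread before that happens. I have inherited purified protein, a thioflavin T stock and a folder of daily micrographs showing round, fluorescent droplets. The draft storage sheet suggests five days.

I cannot justify five days from these pictures, because droplets can stay round and look equally bright while the sample forms amyloid. I need whole-sample thioflavin T fluorescence, recorded from mixing at the storage temperature. After blank subtraction, I will find when the signal gets halfway from its fresh value to its plateau, repeating with independent batches. New, unbranched fibrils in electron micrographs of aged versus fresh material will confirm conversion, whether or not droplets brighten. Fibrils start forming before that half-time, so the storage limit must be shorter.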